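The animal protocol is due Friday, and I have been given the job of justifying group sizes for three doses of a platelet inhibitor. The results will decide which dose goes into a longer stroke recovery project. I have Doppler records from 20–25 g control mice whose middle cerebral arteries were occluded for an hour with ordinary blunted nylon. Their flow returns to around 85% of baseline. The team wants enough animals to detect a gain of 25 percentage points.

I could put the variance into a power calculator, but the requested gain would mean reaching 110% of baseline. Removing a mechanical plug already restores most flow. All three doses could look alike, and extra mice would not create more deficit to treat.

I will therefore request a model pilot first. We will heat-blunt and disinfect 6-0 nylon, dip it repeatedly in fibrillar collagen at 1 mg/ml, and air-dry it. The target is about 5 µg apiece, or a dry gain of 100 µg across twenty filaments. Platelet activation by the coating should leave flow impaired after withdrawal, perhaps near a third of baseline. That figure is too weakly supported to base animal numbers on.

Vehicle-treated mice will receive coated or diameter-matched plain filaments for 60 minutes, followed by an hour of recording. Flow, calculated as 100 × signal / preocclusion baseline, must fall below 20% during occlusion. Poor reflow alone will not disqualify a mouse. If the deficit holds, I will calculate group sizes from the coated group's variance.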